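Dividing by total MHC is supposed to correct a displayed protein fragment's signal for how many display molecules a cell carries. But rapidly degrading an abundant protein can raise that total, probably because its fragments let more MHC reach the surface. The division then understates the gain in display.

Lipid analysts have the reverse trouble. They express the signaling lipid PIP2 relative to its precursor, PI, which can itself drop when PIP2-making enzymes are knocked down. Nobody knows why, but every ratio comes out too high. I take from both that I should predict the bottom of a fraction as carefully as the top.

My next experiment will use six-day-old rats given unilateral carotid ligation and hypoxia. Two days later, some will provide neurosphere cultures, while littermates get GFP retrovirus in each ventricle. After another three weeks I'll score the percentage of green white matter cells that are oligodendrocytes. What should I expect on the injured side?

The bottom of my fraction is all green cells, and it is as exposed to the treatment as MHC or PI. Those two move in opposite directions, so analogy won't give me the sign. For that I need a fact about this model: the injured side ends up with fewer labeled cells. The likely explanation is that retrovirus needs dividing cells, mostly progenitors, and the insult kills these. The hardy stem cells expand but remain rare, so I could see more neurospheres alongside less labeling.

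That makes mine the PI case. I expect a lower oligodendrocyte percentage, and it will understate the loss in number. If the share halved and the total halved, only a quarter as many would remain.

I'll forecast yield from dividing subventricular cells at injection and a pilot harvested 48 hours later. At the endpoint I'll count all green white matter cells in matched sections, and report oligodendrocyte numbers next to their percentages.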